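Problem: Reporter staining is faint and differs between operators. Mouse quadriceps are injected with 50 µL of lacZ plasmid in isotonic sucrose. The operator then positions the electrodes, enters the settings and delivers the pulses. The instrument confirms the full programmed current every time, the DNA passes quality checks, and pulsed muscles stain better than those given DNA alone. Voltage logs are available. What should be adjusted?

**Likely cause:** Setup time after injection is using up the benefit of the carrier. A correct current reading does not establish a strong field, because voltage equals current divided by conductance. Sucrose suppresses conductance only briefly. About two fifths of the suppression fades in the first minute, and none remains at five. A one-minute lag can sacrifice about half the expression while still easily beating DNA alone, which hides the fault.

**Check:** Calculate G = I/V from each log and compare it with uninjected muscle under identical electrodes and settings. If G is not lower, assume that the carrier added no field strength. Time each operator from injection to first pulse.

**Fix:** Enter settings and arm the instrument before touching the syringe, allowing roughly double the baseline voltage. Use electrodes attached to the needle, center them in the injected fluid and fire as soon as injection ends. Have everyone record and match this interval.

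**If it persists:** Look for leakage or misplaced electrodes. Avoid switching to saline, which raises conductance and weakens the field. Recovery rates are not widely characterized, so test zero, one and five minutes in different muscles.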